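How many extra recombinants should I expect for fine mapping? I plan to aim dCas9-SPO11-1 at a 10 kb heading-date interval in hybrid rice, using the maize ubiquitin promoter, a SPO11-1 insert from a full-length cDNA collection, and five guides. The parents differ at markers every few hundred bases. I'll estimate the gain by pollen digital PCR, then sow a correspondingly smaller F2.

Best answer: Marker density is the usual limit people raise, but yours is ample. I'd look at that library clone. "Full-length" describes one mature message, which can lack things the original gene provides, such as other splice products or a boost to expression from introns.

Possibly for those reasons, a rice SPO11-1 cDNA fusion can be unable to restore fertility to null mutants. Expect few or no extra recombinants from your design. If you cut the F2 on a hoped-for gain, you may lose the very plants that would resolve your gene.

Swap in the genomic sequence with introns intact. Results vary by lab, so confirm that it rescues homozygous spo11-1 plants, against a dCas9-only control, and remains full-length in anthers. Even then, evidence for stimulation is thin, and many lines may give none.

For the pollen estimate, run a wild-type hybrid and mixed parental pollen with your test line. The mixture contains no true recombinants, yet can score as many as really arise in an interval this short. Subtract its rate, and size the F2 from the corrected frequency, counting two meioses per plant.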